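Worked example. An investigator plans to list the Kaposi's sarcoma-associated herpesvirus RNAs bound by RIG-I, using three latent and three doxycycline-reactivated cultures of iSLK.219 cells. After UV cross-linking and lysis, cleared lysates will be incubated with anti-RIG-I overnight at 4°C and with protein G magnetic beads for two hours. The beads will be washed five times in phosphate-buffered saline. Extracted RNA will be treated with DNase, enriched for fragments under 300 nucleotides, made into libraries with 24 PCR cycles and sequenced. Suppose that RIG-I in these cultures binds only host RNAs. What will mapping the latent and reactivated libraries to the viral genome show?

Reactivation makes viral transcripts, especially PAN RNA, a substantial share of cellular RNA. Some will stick to beads and antibody, and saline washes are too mild to remove them all. Fragments will pass size selection, and 24 PCR cycles will amplify even traces. Latent cells contain far less viral RNA, so this background rises with induction, just as true binding would. Distinguishing the two requires matched input and control IgG libraries, ideally with harsher washes.

Mapping will therefore show few viral reads in latent libraries and many in reactivated ones, concentrated in abundant transcripts. These will look like RIG-I ligands even though RIG-I binds none of them.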